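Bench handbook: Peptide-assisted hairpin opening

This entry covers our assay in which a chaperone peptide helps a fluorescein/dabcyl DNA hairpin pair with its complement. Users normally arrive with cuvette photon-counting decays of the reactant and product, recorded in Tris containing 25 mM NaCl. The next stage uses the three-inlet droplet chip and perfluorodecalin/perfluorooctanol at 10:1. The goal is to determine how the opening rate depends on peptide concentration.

Each chip decay pools photons from many droplets passing one spot, so it reflects both reaction progress and any influence of the oil boundary. At low salt, hairpin decays can be distorted on the chip while cuvette readings show no salt dependence at all.

1. Replace the cuvette buffer with 25 mM Tris, pH 7.5, 150 mM NaCl and 0.2 mM MgCl2, using 1 µM hairpin. This step matters most, because the added salt suppresses the distortion.

2. Supply that buffer through all three inlets so that the merged stream stays at 150 mM.

3. Predilute peptide and DNA separately, because concentrated stocks can aggregate on contact.

4. Compare chip and cuvette lifetimes and amplitudes for reactant and product, with and without peptide. The recipe has narrow support, so each construct needs checking.

5. Resolve mismatches by adding salt in both formats, then confirm that the peptide still binds. If either fails, validate a better-passivating surfactant.

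6. Require constant decays along the channel from equilibrated samples before measuring rates, since interface effects can resemble opening.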